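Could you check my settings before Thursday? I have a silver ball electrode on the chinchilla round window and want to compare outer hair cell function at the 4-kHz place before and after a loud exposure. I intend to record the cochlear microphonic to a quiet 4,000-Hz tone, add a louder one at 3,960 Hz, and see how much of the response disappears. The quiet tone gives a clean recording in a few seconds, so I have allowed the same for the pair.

Move the louder tone to 4,000 Hz (55 dB SPL) and the quiet one to 1,900 Hz (30 dB SPL). At 1,900 Hz, subtract complex amplitudes: residual = response alone − response with both tones.

Your original pair selects cells at the quiet tone's traveling-wave peak, where rapidly rotating phases largely cancel. Expect that residual to lie about 18 dB below the single-tone response. Wider spacing selects cells responding nearly in phase, leaving it only about 8 dB down. The result reflects the louder tone's place, which is why that tone belongs at 4,000 Hz.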